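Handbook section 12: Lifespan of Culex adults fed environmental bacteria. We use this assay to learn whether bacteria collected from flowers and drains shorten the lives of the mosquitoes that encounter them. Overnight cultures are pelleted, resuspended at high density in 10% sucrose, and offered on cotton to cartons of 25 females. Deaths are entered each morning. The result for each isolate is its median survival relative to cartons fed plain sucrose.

1. Fit cartons, including controls, with a separate sterile water feeder, beyond wicking distance of the sugar. Otherwise deaths partly reflect lack of clean water, a hardship that plain-sucrose controls escape.
2. Replace the water daily to limit drying and contamination. Renew all sugar on one schedule. Never add clean sugar to exposed cartons, because females could bypass the bacteria.
3. Keep matched cartons without water for every treatment, from the same cohort. Deprivation can cost a mild isolate's hosts a week or so more than an aggressive isolate's, making the two look alike. If space allows only one condition, supply water.
4. Plate about six guts per group from spare cartons on selective agar after one to two days, since water may lower intake. Require four positives in exposed groups and none in controls. Repeat later to detect clearance.
5. Report both conditions and each treatment's median with water minus its median without. Test the isolate-by-water interaction, accounting for carton and cohort. This advice rests on limited Aedes evidence, and the comparison shows whether it holds for Culex.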